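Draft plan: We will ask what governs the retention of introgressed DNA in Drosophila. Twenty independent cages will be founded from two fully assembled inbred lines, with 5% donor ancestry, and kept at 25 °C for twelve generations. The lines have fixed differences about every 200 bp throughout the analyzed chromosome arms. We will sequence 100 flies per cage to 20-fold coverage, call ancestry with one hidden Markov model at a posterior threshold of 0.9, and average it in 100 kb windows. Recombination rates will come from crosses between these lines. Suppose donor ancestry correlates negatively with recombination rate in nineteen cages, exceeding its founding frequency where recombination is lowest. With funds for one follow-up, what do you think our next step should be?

Donor ancestry starts at 5% and rises where recombination is lowest, in nineteen of twenty cages. Drift would not repeat itself so faithfully, and selection against donor DNA would usually strip it from those regions most thoroughly. The natural reading is that selection favors long donor blocks.

If that reading failed despite careful work, I would first suspect ancestry calling. Recombination shortens tracts, and a model with a strict threshold can miss short ones, creating a negative correlation. But twelve generations should leave tracts that are mostly megabases long, and even a 100 kb tract contains about 500 diagnostic differences. At 20-fold coverage, these should be easy to call. Missed tracts would also lower donor ancestry, rather than lift it above its founding frequency. I would not spend the follow-up there.

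Mapping bias is similarly unpersuasive with both genomes assembled, and the recombination map comes from these very lines. An inversion could hold a block together, but something would still have to drive that block upward.

So why would donor blocks be favored? The donor might simply carry better alleles for these cages. However, both lines are inbred, and each has probably fixed its own harmful recessive variants. A rare donor block occurs mostly in heterozygotes, where it masks the recipient's defects while hiding its own. Low recombination keeps many such benefits together.

These explanations part company when we reverse the founding proportions. If donor alleles are simply better, rare recipient ancestry should decline in those regions. If masking is responsible, recipient ancestry should rise there too, because either line benefits from being rare.

I would fund replicated reciprocal cages, founded with 5% recipient ancestry and otherwise maintained and analyzed identically. I am quite confident that your pattern reflects selection, and moderately confident that the minority ancestry will rise again, which would point to masking as the main force retaining introgressed DNA here.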